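How much can a label cost before anyone notices? I've been reading about a yeast trafficking mutant that grows normally, yet can't be recovered with fluorescent tags on certain Golgi enzymes. The tags probably weaken the enzymes slightly, which healthy cells tolerate but cells with a struggling wall-building pathway cannot.

Then there are phosphopeptides, which proteomics labs capture on iron-loaded tips. Once given mass tags, more of them wash straight through. Purity stays high, and sample ratios look right because the pooled samples all lose together. In each case the label has a price that the reassuring measurement doesn't reveal.

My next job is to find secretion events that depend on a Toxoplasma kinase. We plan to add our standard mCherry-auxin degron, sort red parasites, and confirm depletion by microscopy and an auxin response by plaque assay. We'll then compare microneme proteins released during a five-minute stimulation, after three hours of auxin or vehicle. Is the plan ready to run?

Plaques could mislead me as growth does in the yeast: enough activity for one task needn't be enough for another. And my treatment ratio, like the peptide ratio, omits any loss common to both sides. If the fusion already secretes poorly, I'll underestimate the kinase's role or miss it. I can only suspect this for secretion, since the evidence is from gliding with one kinase, and size is just the likely cause.

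I'll revise the template first. A fluorescent degron can wipe out the auxin-versus-vehicle difference despite good depletion and responsive plaques, and I don't need live imaging. I'll use a linker, minimal degron and HA, enrich with a separately expressed drug marker, genotype clones, and blot at three hours. Then I'll measure secretion beside the parent, with both treatments, in three biological replicates. Vehicle should match the parent, and auxin should leave the parent unaffected.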